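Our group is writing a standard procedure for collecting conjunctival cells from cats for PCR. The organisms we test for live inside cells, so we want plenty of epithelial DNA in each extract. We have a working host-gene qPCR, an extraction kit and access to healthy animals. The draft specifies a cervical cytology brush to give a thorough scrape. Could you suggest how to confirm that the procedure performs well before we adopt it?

Change the draft's default to a small flocked swab. It is gentler, and in healthy cats you can expect something like five times as much host DNA. Scraping power predicts yield poorly because cells must also be reached, held and released into the extraction buffer.

That expectation rests on limited evidence, so validate it against your brush.

Assign the devices randomly to opposite eyes of each cat. For 80% power, you need about 8 × (SD/δ)² + 2 cats, where δ is the Ct difference worth detecting and SD is the spread of paired differences. Replace any with infection or ocular inflammation.

Process everything by your intended procedure and assay a single-copy host gene in duplicate, with standards to estimate efficiency E. Tenfold dilution should delay either extract by about 3.3 cycles.

Subtract swab Ct from brush Ct within each cat, check normality and use a paired t-test. Raising (1 + E) to the average difference gives the swab's fold advantage.

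Reserve any claim about diagnostic sensitivity until you have compared the devices in infected animals.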